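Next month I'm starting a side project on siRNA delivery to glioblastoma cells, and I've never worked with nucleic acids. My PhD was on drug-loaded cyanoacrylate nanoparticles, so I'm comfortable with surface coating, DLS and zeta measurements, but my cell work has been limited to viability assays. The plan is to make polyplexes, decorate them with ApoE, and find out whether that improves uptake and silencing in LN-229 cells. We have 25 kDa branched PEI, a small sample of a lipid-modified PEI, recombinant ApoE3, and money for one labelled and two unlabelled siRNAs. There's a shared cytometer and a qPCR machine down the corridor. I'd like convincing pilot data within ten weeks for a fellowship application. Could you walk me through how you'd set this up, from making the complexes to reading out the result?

I'd establish silencing with plain polyplexes first, then add ApoE. Buy a validated GAPDH siRNA, a non-targeting control and a Cy5-labelled control. Use RNase-free water and filter tips, and freeze 20 µM aliquots.

Spend two weeks on formulation. Add polymer to an equal volume of siRNA in 10 mM HEPES, pH 7.4, mix quickly and wait 20 minutes. Try N/P ratios (polymer nitrogen to RNA phosphate) of 5, 10 and 20. N/P 10 is about 1.3 µg PEI per µg siRNA. For lipid-modified PEI, try weight ratios of 2 to 10. It's my likely winner, since hydrophobic groups help hold ApoE, while plain PEI tends to gain little. Check gel retardation, size and zeta.

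In weeks three to five, seed 40,000 cells per well in 24-well plates and treat next day with 25 to 50 nM siRNA for four hours. Measure viability and mRNA at 48 hours, normalising to a reference such as TBP and the non-targeting control. Borrow RNAiMAX as a positive control.

Next, coat your best formulation directly for 30 minutes with 0.5, 2 or 5 µg ApoE per µg siRNA and recheck size. Skip the polysorbate 80 precoat used on cyanoacrylate particles. It can abolish polyplex uptake even when size and zeta look normal, possibly by destabilising the complexes in medium. Dose serum-free, then measure four-hour uptake by cytometry after a heparin wash to remove surface complexes.

Keep the last three weeks for three independent repeats, including albumin-coated controls. Use a dose giving only 30 to 50% knockdown uncoated, so that ApoE has room to show a benefit.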